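"These diatoms are empty" is an easy mistake to make when counting their symbionts by orange fluorescence. In some Pacific blooms the symbionts shine red, like the host's chloroplasts, and are lost against the filter. Gently crushing live cells on glass reveals them.

"This isolate is susceptible" can be equally hasty. In a cattle mycoplasma, primers from the reference strain return a normal drug-target sequence while missing a second version that carries the telling mutation. Each negative covers only the form the method can see, which is why we ask users about their samples.

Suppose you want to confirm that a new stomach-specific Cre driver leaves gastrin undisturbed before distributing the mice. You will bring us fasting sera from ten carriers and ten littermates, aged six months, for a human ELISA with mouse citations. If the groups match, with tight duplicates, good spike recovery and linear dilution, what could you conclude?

You too would be relying on a negative from a method built around another form. Human gastrin is the orange symbiont, and mouse gastrin may be the red one. An abnormal line could be distributed as normal.

On those data alone, you couldn't call gastrin unchanged. A human kit published for mice can miss established hypergastrinaemia, although this is known for just one kit and its cause is unproven. Along with the technical checks, we need sera from four mice known to have high gastrin and four matched controls, plus spare frozen study aliquots. We interpret your comparison only if those controls separate by approximately the expected amount. Otherwise, we report the run as uninformative and retest by mouse-validated radioimmunoassay.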